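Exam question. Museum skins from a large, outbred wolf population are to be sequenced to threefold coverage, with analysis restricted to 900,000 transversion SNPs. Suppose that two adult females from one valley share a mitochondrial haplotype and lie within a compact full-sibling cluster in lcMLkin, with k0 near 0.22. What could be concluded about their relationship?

Model answer. Deamination in old skins is the familiar concern, but it produces apparent transitions, which are excluded here.

The weaker point is that only a whole-genome figure separates two otherwise plausible relationships. Compact clusters show that estimates resemble each other, but cannot show that each pair has landed in the right group. In ancient human data, lcMLkin can exaggerate the unshared fraction, k0, and place parent and offspring among siblings despite over 500,000 SNPs each. This is unexplained, and its extension to wolves is only a suspicion, but these females might be mother and daughter.

They can so far be called first-degree relatives, since neither depth nor clustering settles the type. Before assigning generations, map identical-by-descent segments with a method validated for canids, and plot mismatch rates in windows along the chromosomes. Mother and daughter should share almost everywhere, with mismatch steady at three quarters of the unrelated level. Sisters should share nothing over about a quarter of the genome, with long blocks at half, three quarters and all of that level. Name the relationship only if both analyses concur.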